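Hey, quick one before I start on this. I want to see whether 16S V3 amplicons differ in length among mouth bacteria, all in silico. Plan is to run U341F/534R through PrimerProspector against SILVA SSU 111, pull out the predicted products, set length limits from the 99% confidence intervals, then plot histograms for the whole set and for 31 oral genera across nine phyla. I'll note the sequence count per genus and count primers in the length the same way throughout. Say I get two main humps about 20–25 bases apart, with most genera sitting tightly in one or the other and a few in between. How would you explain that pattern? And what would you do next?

The size of the gap is the first clue. These primers give about 194 bases on E. coli, so humps near 170 and 190–195 would differ by a little over a tenth of the product. A gap of 20–25 bases corresponds to roughly 10–12 base pairs of RNA stem. V3 contains a variable stem-loop, around E. coli positions 440–490, that can lengthen or shorten by this much without disturbing the conserved primer sites.

Processing artefacts compare poorly with that. Sequencing indels typically contribute one or two bases, and consistently counted primers shift every length equally. Mispriming would have to recur at the same offset across many genera, which is unlikely and easily checked in the alignment.

Uneven database coverage matters more, since one genus may have thousands of sequences and another only ten. That changes the heights of the pooled humps, but it cannot make individual genera cluster tightly at different lengths. The length limits also cannot create the gap, provided they enclose the central 99% of sequences. A confidence interval on the mean would be less than a base wide with so many records and would discard most of the data.

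The pattern is therefore best read as real, inherited length variation, with two common forms of the V3 stem-loop and some lineages carrying intermediate forms. The next step is to align and fold representatives, confirm that the gaps fall in that stem, and map length onto the phylogeny. Intermediate genera should be split by species to distinguish true intermediates from mixtures. After that, the practical consequence can be tested with an intact and a sheared mock community. Little length bias is expected with intact DNA, but with random breakage to a mean of 70 bases, a target 25 bases shorter survives roughly 1.4 times as often, and more if long fragments are especially scarce.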